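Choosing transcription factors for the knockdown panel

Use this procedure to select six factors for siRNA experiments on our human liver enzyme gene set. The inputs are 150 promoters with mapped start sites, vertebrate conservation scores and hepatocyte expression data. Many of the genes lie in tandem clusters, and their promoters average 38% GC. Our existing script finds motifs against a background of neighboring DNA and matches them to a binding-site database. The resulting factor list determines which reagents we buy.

1. Retain one representative of each recent duplication, so copied DNA does not dominate. Begin with 200 upstream bases and then try 500, as longer regions can weaken signals.
2. Search under two backgrounds with all other settings fixed. Train one on a few kilobases around the starts and the other on all human promoters. This choice matters most for the panel: the existing script can treat real AT-rich sites as ordinary DNA, leaving homeodomain factors off the order entirely.
3. Add a Weeder search and merge every run's candidates. Generic backgrounds can lose motifs too, so appearing in one run is enough to advance.
4. Mask the leading motif and repeat, with the same length masked in controls. This clears away lookalikes but cannot replace step 2.
5. Locate sites using both discovered and database matrices. Lower a threshold only when it strengthens the proximal peak while adding few distant matches, to keep noise down.
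6. Apply the following tests with correction for motif number, since candidates from the generic background may reflect composition alone.
   - With k proximal sites and m in an equal adjacent upstream window, calculate the binomial probability of at least k successes in k + m trials at 0.5.
   - Generate 10,000 dinucleotide-preserving shuffles. Enrichment equals the observed count over the shuffled mean, and p equals the proportion reaching the observed count.
   - Test for higher conservation within sites than elsewhere in the promoters by one-sided rank-sum.
7. Rank motifs passing all three first, then choose matching factors expressed in hepatocytes. Related factors often share sites. Review position plots before excluding a motif, because narrow peaks and GC gradients can mislead window comparisons.
8. Check recovery of established liver elements, such as HNF1 sites, before purchasing. This workflow derives from just one gene family, and uncommon or degenerate sites can elude it.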